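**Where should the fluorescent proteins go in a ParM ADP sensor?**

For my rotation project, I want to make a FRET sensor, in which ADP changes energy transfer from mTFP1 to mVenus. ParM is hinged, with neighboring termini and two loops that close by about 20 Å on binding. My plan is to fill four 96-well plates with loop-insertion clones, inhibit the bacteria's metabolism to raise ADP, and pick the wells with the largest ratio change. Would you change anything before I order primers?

**Best answer**

Yes, give two of those plates to constructs with a fluorescent protein on each terminus. In ParM, that arrangement makes a working sensor and yields more candidates in bacterial screening than the loops you chose, for reasons that remain unclear. FRET depends on how the fluorophores are oriented as well as how far apart they are, so the largest movement does not guarantee the best sensor.

I would also change the screen. ATP triggers the purified terminal sensor too, and acidity raises its donor-to-acceptor ratio without ADP. A response in metabolically inhibited bacteria could therefore reflect ATP or pH.

Here is the full procedure.

1. Combine five forms of mTFP1 with five of mVenus, using the native protein and four circular permutants of each. Permutants have relocated chain ends and so attach differently. Put the same 25 pairs in both libraries.
2. Make lysates and desalt them, because the cells' own ligand can saturate a sensor. Read equal numbers from each library at fixed pH, with and without ADP.
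3. Pick clones in which one emission peak reproducibly rises while the other falls. Either direction counts.
4. Purify the best and test them next to a mutant that cannot bind ADP. A responding mutant means the assay needs fixing. If both libraries are silent, check binding and choose other sites.
5. Vary each linker over three, five and seven residues. Skip polyproline, which brings no clear further gain in the ParM terminal fusion.
6. Use donor lifetime to confirm that the FRET change reverses.
7. Titrate ADP, ATP and mixtures, then recalibrate wherever you will use the sensor.

Expect the terminal sensor's ratio to rise by only about 10% at most in solution, and about 50 μM ATP to abolish its ADP response. Order primers for both designs, and keep the terminal one unless the insertions respond better.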